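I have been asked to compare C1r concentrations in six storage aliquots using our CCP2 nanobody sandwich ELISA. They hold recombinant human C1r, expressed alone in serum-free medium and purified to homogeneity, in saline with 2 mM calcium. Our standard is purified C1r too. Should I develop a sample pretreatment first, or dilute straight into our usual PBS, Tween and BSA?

I would be inferring an amount from access to one region, and that goes wrong when neighbouring molecules cover the region in the samples but not in the standard. C1r with calcium makes me pause. In serum, these nanobodies can give almost nothing even at 1:100, probably because assembly with C1s and C1q hides their epitopes. Serum therefore calls for 5 mM EDTA to take the C1 complex apart.

But calcium cannot build C1 without the other components. This protein was expressed alone and purified, so there is no C1s or C1q to remove, and samples and standard present the same free protein.

I'll take the direct route. I will prepare serial dilutions in the usual buffer, capture for two hours at 37 °C, and calculate concentrations from the wells that fall within the standard curve.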